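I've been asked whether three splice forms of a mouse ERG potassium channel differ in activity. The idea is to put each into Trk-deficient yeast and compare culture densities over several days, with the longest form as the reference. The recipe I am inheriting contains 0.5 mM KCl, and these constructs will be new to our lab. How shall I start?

I need to see the reference rescue first. Human hERG manages at 5 and 10 mM KCl but not below 2 mM, so this recipe could conceal working channels. That's one strain's evidence, labs' findings differ, and it isn't established for mouse channels. I'll titrate KCl in our strain and medium, comparing washed reference and empty-vector cells in replicate. I'll compare splice forms only where the reference reproducibly grows, the vector stays flat, and an equally surface-expressed nonconducting mutant fails. If no concentration qualifies, I'll check expression and use another assay.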